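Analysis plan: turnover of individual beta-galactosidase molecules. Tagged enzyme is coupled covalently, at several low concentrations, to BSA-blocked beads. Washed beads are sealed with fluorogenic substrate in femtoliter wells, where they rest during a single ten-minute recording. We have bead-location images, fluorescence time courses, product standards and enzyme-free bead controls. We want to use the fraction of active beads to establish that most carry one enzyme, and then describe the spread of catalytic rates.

Each bead will be classified from its one recording. A stricter rule is needed when sparsely coated beads are tested by pulling, because load probably removes protein adsorbed to the blocking layer, producing beads that bind once and never again. Such experiments need repeated binding and ligand-free beads exposed to the full protein. Here the beads rest in sealed wells, and nothing loads the attachment. An adsorbed enzyme stays in its well and is properly counted as an enzyme, so ordinary occupancy analysis applies.

1. We will select wells containing exactly one bead, excluding any with a failed seal.

2. We will correct the time courses for background, uneven illumination and photobleaching, and fit a slope to the initial linear portion of each.

3. We will set the activity threshold from the slopes of enzyme-free beads before examining the samples. Every bead above it will count as active, and we will report how often control beads exceed it.

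4. For each preparation, we will calculate f as active beads divided by all beads analyzed, with a binomial confidence interval. Mean occupancy is λ = −ln(1 − f).

5. We will check that λ rises in proportion to enzyme concentration, as expected for independent loading well below saturation.

6. We will take rates from a preparation with f near 0.1 or lower. The expected share of active beads with several enzymes is 1 − λexp(−λ)/f, or about 5% at f = 0.1.

7. We will convert slopes to molecules of product per second using the standards and well volume. We will report the whole distribution and compare any group near twice the typical rate with the predicted share of multiply occupied beads.

The single-molecule claim will refer to one active enzyme particle, which for beta-galactosidase is a tetramer. Occupancy statistics do not themselves establish subunit number.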